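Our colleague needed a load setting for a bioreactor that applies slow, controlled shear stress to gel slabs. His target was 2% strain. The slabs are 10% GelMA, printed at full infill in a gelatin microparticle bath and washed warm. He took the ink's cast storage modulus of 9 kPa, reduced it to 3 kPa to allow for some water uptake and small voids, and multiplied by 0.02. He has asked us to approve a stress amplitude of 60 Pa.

The setting should not be approved, because the modulus behind it is probably several times too high. Bath printing can soften GelMA by well over an order of magnitude. Gelatin particles are thought to enter the gel and leave holes on warming, however densely the toolpath is filled.

A better provisional modulus is the cast value divided by 15–20, or 450–600 Pa. For a mainly elastic gel, strain is approximately stress divided by G′, so 60 Pa would produce around 10–13% strain. Reaching 2% would take only about 10 Pa.

That figure gives only the scale, since the divisor may not transfer to his materials and the slabs could be softer. He should measure washed slabs from three separate print runs alongside matching castings, using roughened plates at 37 °C, 1% strain and the bioreactor's frequency. He should then set the stress to 0.02 times the printed G′. He must also remeasure during culture, because a fixed stress produces more strain if growing cells soften the slabs.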